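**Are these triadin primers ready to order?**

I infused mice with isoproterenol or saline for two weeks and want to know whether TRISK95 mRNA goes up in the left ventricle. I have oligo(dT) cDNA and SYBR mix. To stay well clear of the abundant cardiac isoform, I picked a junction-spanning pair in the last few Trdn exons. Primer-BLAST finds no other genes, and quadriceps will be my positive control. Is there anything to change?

Heart RNA containing those last exons can come from two starting points. One is the ordinary Trdn promoter. The other is the internal Trdn-as promoter, which also produces a non-coding sense transcript that joins its own unannotated first exon to Trdn's 3′ exons.

Your pair would amplify an identical product from both, raising the saline baseline and probably muting any induction. Neither melt curves nor strand-specific RT would reveal this, and a control tissue with that promoter silent would look perfect.

Move the forward primer upstream of the Trdn-as promoter. Go from the last shared sequence, roughly exon 8, into skeletal-specific exons 9–10, leaving out the cardiac-specific end. Verify the positions in your annotation, and make sure the product requires splicing, since Trdn-as runs as far as exon 8.

Keep your original pair for comparison. For each pair, compute Q = E^(Cq of quadriceps − Cq of heart), with E the per-cycle amplification factor. A large distal excess points to the internal transcript. The new pair can detect TRISK51 too, so check protein size before claiming TRISK95.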